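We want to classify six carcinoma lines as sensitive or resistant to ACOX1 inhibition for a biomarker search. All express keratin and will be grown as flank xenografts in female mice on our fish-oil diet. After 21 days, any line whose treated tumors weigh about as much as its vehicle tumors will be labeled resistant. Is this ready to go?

Your labels depend on assigning an entire weight to one kind of cell. Totals read that way run high when something else contributes, and controls may not reproduce the excess. Coral ecologists can overestimate mating between colonies because their embryo counts include self-fertilized eggs, even when selfing controls are blank.

Here, fluid, necrosis and possibly stroma would pass for surviving cancer, putting sensitive lines on your resistant list. On fish oil, ACOX1 inhibition can deplete cancer cells without measurable shrinkage, apparently through such filling, and weight probably misleads too.

Change the criterion before starting. Drain and weigh each tumor, and scan whole sections at three or more levels. Multiply drained weight by the fraction of tissue occupied by non-necrotic, pan-keratin-positive cells. Classify each line by that burden relative to its vehicle group, with weight as supporting information.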